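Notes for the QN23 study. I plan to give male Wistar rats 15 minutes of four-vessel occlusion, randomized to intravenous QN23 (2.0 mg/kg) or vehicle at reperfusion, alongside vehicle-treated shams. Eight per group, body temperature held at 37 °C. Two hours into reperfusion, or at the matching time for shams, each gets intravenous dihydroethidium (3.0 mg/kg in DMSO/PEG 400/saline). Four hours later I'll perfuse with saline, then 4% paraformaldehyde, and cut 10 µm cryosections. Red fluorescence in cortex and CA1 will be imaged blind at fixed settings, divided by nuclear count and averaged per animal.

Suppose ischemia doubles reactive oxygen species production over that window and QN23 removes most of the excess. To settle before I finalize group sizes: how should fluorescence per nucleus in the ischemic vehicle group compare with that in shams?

Fluorescence will track oxidant production only if probe exposure is similar between groups and oxidation does not exhaust the probe. A dose of 3 mg/kg is about 10 µmol/kg, giving roughly 10 µM in tissue initially. If both groups oxidized all of it, they would end up equally bright. However, superoxide dismutase removes superoxide at roughly 10,000 per second, against roughly 1–10 per second for capture by the probe. With superoxide generated at a few micromolar per minute, this route would consume at most about a micromolar over four hours. Other oxidants add to that, but exhaustion is unlikely. Clearance should remove most of the probe, so the trapped product will scale with oxidation rate, weighted toward the early part of the window.

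Barrier leakage could deliver extra probe to ischemic brain. To mimic the supposed effect, it would have to nearly double exposure. Dihydroethidium is small and lipophilic and already crosses the intact barrier readily, so modest leakage should add little.

Delayed hypoperfusion acts in the opposite direction, since forebrain flow at two hours may be roughly half of normal. That could cancel a doubling if all arriving probe were trapped on first pass. Unoxidized probe exchanges back into blood, however, so lower flow slows both entry and washout, changing cumulative exposure much less than peak concentration. Some attenuation is plausible, but cancellation is unlikely.

The ischemic vehicle group should therefore show higher fluorescence per nucleus than shams in both cortex and CA1, with the QN23 group falling back toward sham. Autofluorescence and oxidation during processing add a shared background: if that makes up a third to a half of the sham signal, a true doubling appears as roughly 1.5- to 1.7-fold. Group sizes are best based on about 1.5-fold, for which eight animals is adequate if the between-animal standard deviation is around 30% of the sham mean or less.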